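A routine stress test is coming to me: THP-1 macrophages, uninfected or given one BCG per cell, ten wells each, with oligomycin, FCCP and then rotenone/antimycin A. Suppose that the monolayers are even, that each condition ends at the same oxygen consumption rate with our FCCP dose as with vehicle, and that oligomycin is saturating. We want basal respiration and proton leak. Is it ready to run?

The last reading will stand in for background throughout the run, so I need the preceding injections to leave it unchanged. Any rise would be wrongly deducted from earlier rates. In heavily infected macrophages, FCCP followed by the inhibitors can cause such a rise, probably through an oxidative burst, enough to make both my endpoints negative.

My infection is light, however, and the deciding fact is that final rates agree with and without FCCP. Separate background wells would just give me the same number. I'll go ahead, subtracting each well's final minimum from its last baseline for basal respiration and from its oligomycin minimum for leak.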